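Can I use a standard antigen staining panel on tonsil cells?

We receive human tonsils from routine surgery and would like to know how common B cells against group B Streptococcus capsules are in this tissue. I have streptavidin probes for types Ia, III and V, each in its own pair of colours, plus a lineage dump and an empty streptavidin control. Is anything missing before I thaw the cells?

Sialic acid on these capsules can attach a probe to B cells regardless of their specificity, apparently through Siglec receptors. Since the polysaccharide itself binds, those cells survive your dump, empty streptavidin and two-colour gates, inflating the frequency.

Incubate with 10 µg/mL unlabelled anti-Siglec-9 before adding probes. Then score only cells showing their serotype's two colours and no other probe colour, and tally broader binders separately.

The evidence is thin, so compare blocked and unblocked tonsil aliquots. Broad binding should drop while single-serotype populations remain.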